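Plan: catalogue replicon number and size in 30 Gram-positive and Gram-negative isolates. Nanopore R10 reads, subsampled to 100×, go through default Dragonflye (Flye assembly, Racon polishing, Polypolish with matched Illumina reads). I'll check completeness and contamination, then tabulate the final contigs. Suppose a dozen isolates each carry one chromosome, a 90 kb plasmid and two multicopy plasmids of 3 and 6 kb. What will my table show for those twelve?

Let's imagine that the table is wrong even though completeness and contamination look excellent. Those checks mostly count chromosomal marker genes, so losing or doubling a 3 kb plasmid would leave them unchanged. Working backwards, we find that Racon and Polypolish only correct existing contigs. The Illumina reads may contain both small plasmids in abundance, but this pipeline never assembles them. Our replicon list therefore depends on Flye.

So can Flye lose them? If we used a ligation library, small circles that escaped shearing had no ends for adapters, and any size selection would deplete them further. A rapid library helps considerably, but Flye can still discard short circles with unusual coverage. High copy number is therefore no guarantee. With 100× coverage, the chromosome and 90 kb plasmid should be much safer.

We can also get the opposite error. Reads from a small circle overlap around its origin, and Flye can emit two or more tandem copies as one contig. Our 3 kb plasmid then appears as 6 or 9 kb, or our 6 kb plasmid as 12 kb, possibly flagged as circular. Polishing won't collapse it. Both errors are common at these sizes, and with 24 small plasmids at stake we should expect to meet them.

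Our table will most likely show the chromosome and 90 kb plasmid correctly in nearly all twelve isolates, but the small plasmids will be an inconsistent mixture of missing, multiplied and correct entries, perhaps with redundant contigs. A doubled 3 kb plasmid could even pass for the 6 kb one. Before tabulating, we should run Plassembler or hybrid Unicycler with the Illumina and unfiltered Nanopore reads, self-align the small contigs to detect tandem copies, and assemble any Illumina reads that remain unmapped. That should recover the true four replicons per isolate.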